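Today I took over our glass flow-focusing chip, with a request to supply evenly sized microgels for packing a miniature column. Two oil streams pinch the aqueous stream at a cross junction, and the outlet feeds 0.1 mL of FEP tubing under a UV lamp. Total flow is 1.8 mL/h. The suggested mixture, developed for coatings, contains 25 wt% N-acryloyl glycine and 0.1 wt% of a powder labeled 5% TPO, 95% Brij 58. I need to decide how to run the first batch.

Nearly all of that powder is surfactant, which matters at a cross junction just as it does at a coaxial nozzle. Lowering the interfacial tension γ raises the capillary number μU/γ, with μ and U being the oil's viscosity and velocity. The stream becomes more likely to jet and break into uneven drops. A coating never has to pinch off, so its recipe could be a hundred times too rich for my purpose.

First, I will keep the monomer at 25 wt%, because dilution can stretch gelation from seconds to minutes. I will work near pH 3, since higher pH slows gelation, and omit calcium, which encourages satellites.

Second, and most importantly, I will lower the powder in tenfold steps on the photorheometer and choose the least that gels reliably. If the instrument is unavailable, I will start at 0.001 wt%. That means dispersing 10 mg in 10 g of water and including 50 mg of this stock in 5 g of aqueous phase. Dissolved oxygen makes that dose look hopeless on paper, but concentrated monomer can still cure given time.

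Third, I must supply that time. Dividing 0.1 mL by 1.8 mL/h gives just over three minutes. I will illuminate 0.6 mL to get 20 minutes, and confirm that this covers at least ten film gel times.

Fourth, I will adjust the flows until the junction drips steadily, recalculating the exposure after each change.

Finally, I will measure about 100 particles in oil, aiming for a standard deviation below 10% of the mean diameter, and check conversion by FTIR. Tiny, variable particles would call for less powder or flow. Cloudiness or debris would call for longer exposure. Fused particles would suggest that drops are merging before they gel.

These starting values come from a single device of another geometry, and I do not know my chip's surfactant limit. If weak light or oxygen ingress forces me to add initiator, I will inspect the junction and measure the sizes again.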